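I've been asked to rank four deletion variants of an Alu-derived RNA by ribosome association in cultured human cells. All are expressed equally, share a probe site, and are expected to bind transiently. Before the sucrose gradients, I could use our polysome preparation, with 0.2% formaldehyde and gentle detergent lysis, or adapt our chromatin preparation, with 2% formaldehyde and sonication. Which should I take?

Either way, I'm measuring short-lived binding with a technique that pulls bound and free material apart. Whatever dissociates on the way is left behind, so the readout reflects endurance as well as initial binding. Gel filtration does this to proteins held together by opposite charges: even modest salt weakens their grip, the column dilutes and separates them, and real partners emerge apart.

My gradient is that column. With light fixation, even variants that bind in cells could end up mostly at the top, and I'd call a deleted region essential when it merely steadies the contact. The protein pair is rescued by lowering salt, but I have no grounds for borrowing that. What is known for this sort of RNA is that retention can need much more formaldehyde than polysome recipes supply, and that fixed polysomes tolerate sonication.

I'll take the second route: 2% for 10 minutes at room temperature, glycine to 100 mM, then five 10-second pulses on ice in polysome lysis buffer, with cycloheximide throughout. Since the best dose may differ in my cells, I'll first try the full-length RNA at 0, 0.5, 1, 2 and 3%, scoring its share at 40S and beyond. Wider peaks won't make me back off. I'll go up until that share stops rising or lysis becomes inefficient, and use the last productive dose for all four variants.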